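How can a working bacterial promoter score zero? Its reporter signal is usually compared with a construct lacking any insert, which can, for unknown reasons, exceed the true background. The same DNA fragment with its promoters disabled makes a better baseline. In general, matching a control means little until you know what the control does.

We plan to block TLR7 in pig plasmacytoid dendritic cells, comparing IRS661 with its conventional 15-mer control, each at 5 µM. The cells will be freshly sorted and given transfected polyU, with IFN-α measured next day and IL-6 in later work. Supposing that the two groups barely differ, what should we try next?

| Part | Promoter assay | Antagonist assay |
|---|---|---|
| Assumed zero | No-insert construct | 15-mer |
| Possible fault | Reads too high | Also inhibits |
| False verdict | No promoter | No blockade |

In mouse cells, 5 µM of the 15-mer suppresses TLR7-driven IFN-α, probably through its backbone. Simply diluting it invites the opposite error. At 1 µM it can induce IL-6 and IFN-α alone and enhance polyU-driven IL-6, while appearing neutral on agonist-driven IFN-α. Both effects are only suspicions in pigs.

Next, try IRS661 and a scramble of identical length, composition and backbone, both at 1 µM. Scrambling does not guarantee inactivity, so include vehicle, and measure both cytokines in medium, transfection reagent alone and complexed polyU. Replace the scramble if it stimulates, and lower both doses if it inhibits. Judge IRS661 only once scramble and vehicle agree.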